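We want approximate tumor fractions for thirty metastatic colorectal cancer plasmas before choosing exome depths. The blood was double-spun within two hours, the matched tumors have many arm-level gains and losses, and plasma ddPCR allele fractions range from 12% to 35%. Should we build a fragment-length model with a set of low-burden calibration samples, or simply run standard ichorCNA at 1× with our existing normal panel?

Many people would worry that 1× is too shallow, but changes spanning whole chromosome arms collect ample reads at that depth.

The more interesting issue is trusting an estimator whose lower end you haven't measured. That causes trouble when the true signal is small enough to be confused with background. With little tumor DNA, ichorCNA can settle near 5% or read zero, and a negative ddPCR result can't arbitrate, because one locus doesn't limit the total. Such samples need a floor measured from held-out healthy and known low-burden plasma.

None of yours is negative or low. Your smallest allele fraction, 12%, implies roughly 24% tumor DNA for a diploid heterozygous mutation. Copy number at the driver may shift that figure, but you are working well above the plateau, with plenty of aneuploidy to measure.

Run standard ichorCNA at 1× with your existing panel, and set the exome depths from its estimates.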